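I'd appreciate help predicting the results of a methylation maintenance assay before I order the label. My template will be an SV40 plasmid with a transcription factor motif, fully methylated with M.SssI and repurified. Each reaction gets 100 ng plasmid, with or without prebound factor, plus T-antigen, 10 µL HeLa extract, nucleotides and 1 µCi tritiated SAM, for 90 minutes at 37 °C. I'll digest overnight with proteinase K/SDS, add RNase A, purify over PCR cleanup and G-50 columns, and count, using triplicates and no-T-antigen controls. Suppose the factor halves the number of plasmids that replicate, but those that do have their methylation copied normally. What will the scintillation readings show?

Replicating a fully methylated plasmid produces hemimethylated CpGs, which DNMT1 fills using the tritiated SAM. Incorporation therefore follows the amount of new DNA, and halving the number of replicating plasmids halves the sites available.

De novo methylation or carried-over label could add counts, but neither should alter this comparison much. M.SssI has already filled nearly all the CpGs, and de novo activity in HeLa extract is weak relative to maintenance activity. Proteinase K and RNase A break down methylated protein and RNA, while the two columns remove their fragments and free SAM. Whatever replication-independent signal remains is measured by your no-T-antigen controls.

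Expect low counts without T-antigen, the highest counts with T-antigen and no factor, and an intermediate value with the factor. For illustration, a background of 100 cpm and a control of 2,100 cpm would give about 1,100 cpm with the factor. After background subtraction, the factor reactions will read about 50% of control, reflecting half as much replication with normal methylation of each copy.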